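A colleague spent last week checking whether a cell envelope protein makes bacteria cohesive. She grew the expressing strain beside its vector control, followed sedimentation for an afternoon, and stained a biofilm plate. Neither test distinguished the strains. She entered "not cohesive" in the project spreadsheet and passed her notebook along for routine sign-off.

The entry is premature, because both tests can overlook cells that hold together once packed. She should centrifuge equal volumes at matched density in identical tubes, leave the liquid and pellets undisturbed, and roll the tubes gently at one speed. Reading OD600 from the top over two hours will show how fast cells escape. Vortexing first would wipe out that information. A smaller area under the curve across at least three independent runs would suggest cohesion, provided total OD matches after final mixing. Until then, her entry should describe only settling and biofilm formation.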